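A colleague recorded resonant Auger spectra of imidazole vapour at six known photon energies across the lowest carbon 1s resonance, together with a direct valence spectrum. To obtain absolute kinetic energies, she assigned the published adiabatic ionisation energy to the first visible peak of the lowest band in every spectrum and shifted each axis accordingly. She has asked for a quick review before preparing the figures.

That first visible peak was measured on resonance, where core-excited nuclear motion can obscure the origin. If it is vibrationally excited, her kinetic energies are too high, probably by a tenth of an eV or more. Unless the origin remains clearly identifiable, she should recalibrate on whichever band changes shape least when overlaid on the calibrated direct spectrum at matched resolution, even a broader one. She should read its prominent peak's binding energy, BE_ref, from the direct spectrum, locate that peak, KE_ref, in each resonant spectrum, and add (hν − BE_ref) − KE_ref to that axis.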